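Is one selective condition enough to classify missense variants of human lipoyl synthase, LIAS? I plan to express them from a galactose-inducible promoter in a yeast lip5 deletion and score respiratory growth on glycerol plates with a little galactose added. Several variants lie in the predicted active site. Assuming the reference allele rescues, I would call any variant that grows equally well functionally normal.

Compare plates with and without galactose before calling anything normal. The bacterial enzyme BioV complements when induced even without its catalytic serine, yet that mutant fails uninduced. Something similar is conceivable for LIAS.

Include reference and empty vector on both plates, and check viability on glucose. If the reference requires galactose, titrating up to the least that rescues is worth attempting, though defects might stay hidden. If it rescues without galactose, classify from that plate, and flag variants that grow only when induced as potentially impaired.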